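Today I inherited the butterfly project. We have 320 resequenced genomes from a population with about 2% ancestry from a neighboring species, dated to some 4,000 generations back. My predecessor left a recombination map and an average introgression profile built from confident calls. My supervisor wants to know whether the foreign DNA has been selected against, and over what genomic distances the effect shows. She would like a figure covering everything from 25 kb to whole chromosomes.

My first instinct is to correlate the two tracks in tiny windows, but having 320 genomes only reduces sampling noise. Fragments this ancient often go unseen, least often in recombination coldspots, where they stay longer. That drags the correlation down, possibly below zero, while purging pushes it up. I might report the wrong direction.

So the main job is to get rival profiles. I want three callers, each summarized by posterior means and by loose and strict cutoffs. I will place them and log recombination on a regular grid, then compute maximal overlap Haar wavelet coefficients per chromosome to keep the scales apart.

The first panel will show correlations among profiles at each scale. I anticipate weak agreement at hundreds of kilobases and below, and good agreement beyond several megabases, but that expectation rests on thin evidence, so I must measure it in butterflies.

The second will show each profile against recombination, with length-weighted estimates and chromosome jackknife intervals. I will claim selection only where callers and cutoffs concur and gene density does not explain the pattern. Any fine-scale negative gets labeled a possible artifact.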